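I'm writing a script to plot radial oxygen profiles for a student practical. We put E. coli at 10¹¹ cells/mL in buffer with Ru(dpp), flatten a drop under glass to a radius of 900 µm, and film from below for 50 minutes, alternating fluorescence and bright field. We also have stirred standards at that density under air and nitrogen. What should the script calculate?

Your images are shaped by both quenching and cell position. Respiration empties the middle of oxygen, so bacteria there stop and fall onto the coverslip. Their layer blocks some fluorescence, imitating oxygen, and stirred standards don't reproduce it. At your density oxygen penetrates only about 270 µm, so expect a large core.

Have the script segment that dense patch from bright field separately at each time point, since it can grow or erode. Confirm under high magnification that the cells there aren't swimming. Plot it in grey as "inferred anoxic" and omit it from totals. Frames without a patch need no mask.

For the motile remainder, subtract background, bin by distance from the edge and divide by the air standard to obtain F. Then calculate c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is the nitrogen-to-air intensity ratio, provided quenching is linear. Flag the crowded rim, and don't pin it to saturation.

Profiles should reach roughly zero at the mask. If they turn upward inside the shell, recheck your outline against bright field.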